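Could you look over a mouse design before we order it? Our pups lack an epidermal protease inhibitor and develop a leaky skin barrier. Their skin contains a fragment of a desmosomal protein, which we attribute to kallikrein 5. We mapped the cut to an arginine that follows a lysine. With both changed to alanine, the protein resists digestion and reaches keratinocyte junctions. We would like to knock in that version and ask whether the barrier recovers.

Fragments like yours accumulate when a trypsin-like enzyme loses its inhibitor and cuts freely after an exposed basic residue, called P1. A lysine next door is not necessarily a useful second target. Removing it may add little protection while disabling the protein, giving you leaky skin that looks like failed rescue.

Order a single change, the mapped arginine to glutamine, which drops the charge and keeps similar bulk. Blot skin from inhibitor-deficient knock-in pups, and reconsider the lysine only if substantial cutting persists.

Your keratinocyte result cannot establish function, since a protein can be abundant, correctly placed and dimerized yet fail in the animal. Compare homozygotes that retain the inhibitor with wild-type, substrate-knockout and kallikrein 5 knockout mice for survival, histology and transepidermal water loss. If they resemble the substrate knockout, the allele cannot test rescue. If they share defects with the protease knockout, normal cleavage may be needed. Score rescue before any such defects emerge.

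This default rests on evidence from one protein, so those comparisons are your check that it applies.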